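Dear colleague,

A cleavage assay is meant to show which enzymes cut a protein inside cells. Yet caspase-8, which cuts the cell-death protein gasdermin E weakly in standard neutral buffer, does much better at the mild acidity that stressed cells can reach. Nobody knows why. Any single test condition can shortchange a candidate that works best elsewhere.

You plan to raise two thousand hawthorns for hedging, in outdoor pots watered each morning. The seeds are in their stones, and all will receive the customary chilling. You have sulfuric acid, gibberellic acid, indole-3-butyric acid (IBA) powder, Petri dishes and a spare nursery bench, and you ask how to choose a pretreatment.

Dishes are tempting, but they would be your neutral buffer, favoring whichever treatment suits them, while your pots are the cell. In another stony seed, Cordia boissieri, gibberellin alone wins in dishes and fails in soil, perhaps through leaching, whereas acid, gibberellin and IBA together succeed. For hawthorn that is only a suspicion, but you could discard your best recipe.

So drop no component until the combination has been tried in your pots. Use dishes to find doses, and calibrate the acid time for hawthorn. Then sow about 70 seeds each of untreated, every single treatment, acid plus gibberellin, and all three. Scarify first, soak next and powder last. Water normally, and choose by live seedlings per seed sown, counting for at least two months and until emergence stops.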